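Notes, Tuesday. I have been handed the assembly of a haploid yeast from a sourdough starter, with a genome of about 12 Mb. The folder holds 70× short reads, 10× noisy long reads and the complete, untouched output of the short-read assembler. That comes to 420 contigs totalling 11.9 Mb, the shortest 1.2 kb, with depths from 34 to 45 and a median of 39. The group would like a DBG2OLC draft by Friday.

Do these contigs need thinning first? That matters in repeat-rich genomes, where very deep contigs are collapsed repeats that tie unrelated long reads together, and shallow or tiny contigs make poor anchors. Mine all sit close to depth 39, and none is below 1.2 kb. A window of half to 1.5 times the central depth with a 300 bp minimum would remove nothing. I will give DBG2OLC all 420 contigs, run consensus, polish with the short reads, and do my usual BUSCO and mapping checks.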